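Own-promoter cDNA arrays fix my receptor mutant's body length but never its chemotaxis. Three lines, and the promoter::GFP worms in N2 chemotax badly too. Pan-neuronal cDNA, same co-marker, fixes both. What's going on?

Most likely, the promoter fragment itself disrupts chemotaxis and masks its rescue. That explains why promoter::GFP impairs N2, while the pan-neuronal rescue clears both the cDNA and the co-marker. The many promoter copies may be soaking up a transcription factor that the chemosensory neurons need, though that mechanism is uncertain. All three lines share the fragment, so their failure doesn't imply missing cells. Map those with unrelated promoters, checking each alone in N2.

Reinject at 1 to 5 ng/µl, made up to 100 ng/µl with carrier DNA, and test three lines in both the mutant and N2, using array-negative siblings as controls. If chemotaxis stays poor, make a single-copy insertion by MosSCI or CRISPR.

To confirm the cause, inject the promoter alone into N2 at the original concentration, which should reproduce the defect. If a single copy leaves N2 normal but still fails to rescue, the fragment probably also lacks an enhancer, so use the genomic locus with its introns.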